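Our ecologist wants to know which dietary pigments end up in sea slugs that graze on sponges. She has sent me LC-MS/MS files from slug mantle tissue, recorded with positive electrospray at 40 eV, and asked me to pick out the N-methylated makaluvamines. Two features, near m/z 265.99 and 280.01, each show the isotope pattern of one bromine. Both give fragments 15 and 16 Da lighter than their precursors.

A rushed report would call both pigments N-methylated and might credit the slugs with storing a compound they do not contain. Pyrroloiminoquinones can give off •CH₃ and CH₄ without possessing a methyl, apparently because the core reorganizes during fragmentation.

I need to account for the carbons instead. One bromine adds 77.9105 Da, taking the plain protonated makaluvamine core from 188.0818 to 265.9923 and its methylated counterpart from 202.0975 to 280.0080. Only her heavier feature has room for the methyl.

Once I have checked mass bias against known compounds, I will look for HCN and CH₃NO losses to support the class. Then I will pair core fragments with equal bromine content and look for gaps of 14.0157 Da. If those appear, and no other substituent explains them, I can report the heavier pigment as putative N-methyl and the lighter as putatively unmethylated. Conflicting evidence means no assignment.

This reasoning is not a validated test, so I want makaluvamines I and A run under her conditions to confirm that it tells them apart.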